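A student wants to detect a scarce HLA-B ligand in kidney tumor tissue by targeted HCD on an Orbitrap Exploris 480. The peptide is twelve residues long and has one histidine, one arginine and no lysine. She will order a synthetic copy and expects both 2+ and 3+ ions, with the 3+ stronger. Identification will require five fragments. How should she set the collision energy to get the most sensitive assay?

**1. Which ion should she tune first, and why?**

She should start with the 3+, because its charge exceeds its two basic residues. Such precursors have lower optimal energies as a group, and the default NCE of 30 often wastes their signal. The 2+ comes next, as about a third of ions without that excess also benefit.

**2. What exactly should she measure?**

She should infuse the copy and test NCE 4 to 42, two units apart, for each charge from 1+ to 4+, taking five scans per setting in random order. Her score is the mean intensity of the fifth strongest fragment among those at least three residues long. A score at least 1.5 times that at 30, with p below 0.05 in a one-sided Welch's test, is a clear gain.

**3. Could she save time by skipping energies below 20, or simply using 15?**

No. The optimum can be in the mid-teens even for the fifth fragment, but she cannot assume hers is. She should run the whole range and adopt each ion's highest-scoring energy.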